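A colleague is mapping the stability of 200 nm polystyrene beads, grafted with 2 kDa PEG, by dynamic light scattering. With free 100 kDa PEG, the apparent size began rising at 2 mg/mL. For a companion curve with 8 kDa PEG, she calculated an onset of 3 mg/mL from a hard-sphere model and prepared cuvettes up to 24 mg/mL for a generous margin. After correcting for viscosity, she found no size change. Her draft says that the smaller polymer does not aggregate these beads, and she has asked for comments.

Repeat the series up to 150 mg/mL before drawing that conclusion. For beads like these, short PEG needs roughly 40–50 times the mass concentration of 100 kDa PEG to cause depletion flocculation. Her highest cuvette held only about a quarter of the likely dose.

The hard-sphere model predicts a 1.5-fold increase, and even overlap scaling predicts only sevenfold. Small coils may penetrate the grafted layer, whose soft repulsion may also mask their attraction, though this is untested. The likely onset also exceeds the overlap concentration of about 50 mg/mL, where dilute formulas fail.

She should proceed as follows.

1. Multiply 2 mg/mL by 40–50 to estimate 80–100 mg/mL. This is already a mass concentration and needs no molecular-weight conversion.
2. Prepare about 300 mg/mL stock. With 1:1 mixing, a 200 mg/mL stock would only just reach onset.
3. Make final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Hold the beads at their working concentration, which also affects onset.
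4. Keep the cuvettes near 20 °C, since heating can change how PEG interacts with the beads.
5. Inspect each cuvette for sediment before measuring it. Short chains tend to give rapid bulk separation, so flocs may drop below the beam. Record the scattered intensity and continue correcting sizes for viscosity. Sizing is better suited to long-chain clusters, which develop over days and may stay suspended.
6. Add closer concentrations around the first positive sample, or extend upward if none separates.
7. Dilute a flocculated sample below onset and confirm that it redisperses, as depletion flocs should.

The factor has thin support from a single particle type. It sets a search range and is not a scaling law, and it may fail for bare beads, other coatings or adsorbing polymers. She should report the threshold she measures.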